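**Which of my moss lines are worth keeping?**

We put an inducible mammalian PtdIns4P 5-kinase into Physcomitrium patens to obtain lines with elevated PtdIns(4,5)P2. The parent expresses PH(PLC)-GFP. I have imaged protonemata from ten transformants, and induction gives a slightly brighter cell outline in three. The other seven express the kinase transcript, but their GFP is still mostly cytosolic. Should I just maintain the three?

Keep all ten until you have measured their lipids directly. In Arabidopsis roots, PH(PLC) can remain cytosolic even when an introduced kinase produces a very large PtdIns(4,5)P2 increase. That evidence does not establish what happens in moss, but it makes an unvalidated negative image a poor reason to discard a line. Plenty of spare cytosolic GFP is no guarantee of detection.

Grow each transformant and the parent with and without inducer, in at least three replicates. Label with ³²P-orthophosphate, piloting the tissue amount and labeling time for moss. Then extract, separate by thin-layer chromatography, and phosphorimage. Phosphoinositide mass spectrometry is an alternative.

Normalize PtdInsP2 and PtdInsP to total labeled phospholipid and calculate induced/mock changes. Maintain lines that resemble the parent when uninduced and reproducibly exceed its response in both PtdInsP2 and PtdInsP2/PtdInsP. Plotting these values against your image ratios will show whether the sensor works in your system.

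For additional support, check whether a differently colored PH(FAPP1) leaves the plasma membrane as PtdIns4P is consumed. Base the ranking on the lipid measurements.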